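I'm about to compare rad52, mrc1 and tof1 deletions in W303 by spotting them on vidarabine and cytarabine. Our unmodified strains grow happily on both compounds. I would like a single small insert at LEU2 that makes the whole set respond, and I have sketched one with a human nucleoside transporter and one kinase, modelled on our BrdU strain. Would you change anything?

Yes, make the insert human adenosine kinase (ADK) plus human deoxycytidine kinase (DCK). What yeast mainly lacks is the initial phosphorylation of these drugs. DCK should cover cytarabine, but alone it risks leaving vidarabine largely inactive.

Drop the transporter and spot prototrophic strains on defined medium with no thiamine, adenine, uracil or leucine, where their own uptake is enough. Try 10–20 μM first, adjusting until the engineered parent grows and an engineered Pol δ proofreading mutant struggles. Reconsider transport if sensitivity is poor although both kinases are expressed.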